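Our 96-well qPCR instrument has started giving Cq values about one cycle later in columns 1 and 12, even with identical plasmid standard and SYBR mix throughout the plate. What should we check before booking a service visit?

My best bet is evaporation from poorly sealed edge wells. Look at a finished plate for low volumes or lifted film in columns 1 and 12, then work through these causes in order:

- A poor seal lets reactions concentrate. Use fresh film, press around the perimeter with an applicator, and spin the plate. Check whether the problem began with a new batch of plastics.
- Uneven lid pressure has the same effect. Confirm the plate type, any required tray or compression pad, and the lid temperature, usually about 105 °C.
- The block edges may be off temperature. If they run cool, lengthening denaturation by 10 to 15 seconds may close the gap.
- Dirty wells or outdated optical calibration can distort the signal. Clean the block as the manual directs, run the available calibrations, and check the baseline and ROX settings.

For the quickest test, fill a carefully sealed plate with 20 µL per well from one mix already containing template. Change your usual loading order to expose pipetting effects, and weigh the plate before and after cycling. Weight loss with low edge volumes indicates evaporation. With volumes intact, melt peaks shifted by about 0.5 °C or more suggest the block, while weaker fluorescence with unchanged melting temperatures suggests optics.

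If the delay persists, book the visit and send that run file. Meanwhile, use columns 2 to 11, since one cycle is roughly a twofold error.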